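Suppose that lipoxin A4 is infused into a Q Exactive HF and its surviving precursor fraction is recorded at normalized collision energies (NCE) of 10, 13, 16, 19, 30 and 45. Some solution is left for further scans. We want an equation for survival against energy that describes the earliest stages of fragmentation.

A smooth fit through everything could predict changes where the spectrum is constant. Write survival as f(applied energy), and suppose the applied energy is max(NCE, F). Every setting below F then gives f(F), so one measurement there suffices and gentler behavior remains unobservable. New information starts just above F, so sample there in two-unit steps, and fit and predict only there. This floor is unproven, but mediator curves often behave as though F were about 18. Check with replicates at 10, 18 and 20: F is lower if the first two differ, and higher if all agree.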